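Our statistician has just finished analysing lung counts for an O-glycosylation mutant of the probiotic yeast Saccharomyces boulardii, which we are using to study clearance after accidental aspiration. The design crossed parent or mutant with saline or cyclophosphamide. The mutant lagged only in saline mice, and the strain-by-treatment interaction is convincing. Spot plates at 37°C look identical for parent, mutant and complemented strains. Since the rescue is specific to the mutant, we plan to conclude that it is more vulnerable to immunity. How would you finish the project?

Test growth from 36 to 39°C and measure your animals' core temperatures before drawing that conclusion. A mutant can look normal at 37°C and stall near 38°C, which mice approach while active at night. Cyclophosphamide can lower their temperature by around 1°C. That would selectively help a heat-sensitive strain and produce the very interaction you found.

Run curves and spots for all three strains at one-degree intervals, plus your usual culture temperature, checking the medium with a calibrated probe. From at least three independent runs, plot the mutant's growth rate as a fraction of the parent's. Mark on that plot the day and night temperatures of saline and treated mice.

If the fraction is lower at saline temperatures, add a treated group warmed to match the saline animals. For each group, subtract mean log10 mutant burden from mean log10 parent burden. If warming brings this deficit back, temperature is implicated. If the deficit stays small, immunity or another drug action is more likely.

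Support for the cooling explanation is still sparse and indirect, and both causes may contribute.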